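Antibody capture from purified yeast DNA is meant to show where RNA is paired with the genome. It finds such hybrids at a steadily transcribed gene, yet can miss them at one just switched on, probably because those don't outlast extraction and digestion. The successful control makes the blank look trustworthy.

My other reading concerns formate hydrogenlyase, a bacterial enzyme assembly. Oxygen-free purification with hydrogen present yields excellent hydrogenase activity but barely any of the weakly attached subunit FdhF. Hydrogen may loosen it, though that is unproven. The chemistry differs, but in each case an absence may be the method's own work.

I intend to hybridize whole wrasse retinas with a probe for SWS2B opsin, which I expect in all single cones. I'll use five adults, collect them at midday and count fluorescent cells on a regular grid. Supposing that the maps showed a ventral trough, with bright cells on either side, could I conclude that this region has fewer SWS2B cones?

I would be interpreting scarcity at the far end of a punishing procedure, and what survives in one place cannot vouch for what was less secure elsewhere. The bright flanking cells would be my control gene, and the ventral cones my missing subunit. In damselfish, hybridization can distort maps, apparently by removing patches of photoreceptors. I can only suspect that of wrasse, but I might be giving an ecological explanation to a bald spot.

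So the trough alone wouldn't justify the conclusion. I'll let hybridization establish that intact single cones all express SWS2B, and measure their density in each fish's other retina, fixed but never hybridized, at about 200 systematic random sites. I'll also inspect any trough in brightfield for missing or unlabelled cones. A real shortage of single cones should recur in the unhybridized eye, and that is the map I'll report.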